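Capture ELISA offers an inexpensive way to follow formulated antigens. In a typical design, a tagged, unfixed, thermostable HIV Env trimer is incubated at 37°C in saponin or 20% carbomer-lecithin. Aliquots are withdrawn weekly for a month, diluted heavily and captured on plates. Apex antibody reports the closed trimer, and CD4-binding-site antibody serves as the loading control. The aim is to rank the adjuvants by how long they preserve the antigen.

Move the sampling forward and abandon that loading control. Carbomer-lecithin can abolish both signals within three days, even for heat-stable Env, so weekly wells may all be blank. Saponin is gentler, leaving around half at one week. Collect carbomer-lecithin aliquots at 0, 2, 6, 12, 24, 48 and 72 hours, diluting the later ones minimally. Calculate 100 × response / untreated starting response for each antibody within its linear range, since dividing one by the other conceals their joint decline. These expectations rest on limited interferometry and gel evidence, so establish your ELISA's detection limit and run native gels alongside.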